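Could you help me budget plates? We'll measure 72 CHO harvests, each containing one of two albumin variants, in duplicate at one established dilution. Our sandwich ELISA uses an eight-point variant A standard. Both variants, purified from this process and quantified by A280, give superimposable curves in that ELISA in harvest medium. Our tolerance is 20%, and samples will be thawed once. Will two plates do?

Your count depends on one curve serving two proteins. A detector can respond unequally to related forms, making one seem scarce. In sandwich ELISA the error can be about fourfold despite matching antibody affinities, possibly because capture changes the detection epitope, and each variant then needs its own standard.

That requires equal amounts to give unequal signals, however. Yours give equal signals in the complete assay, in the right matrix, at independently measured concentrations. This is the evidence that justifies sharing a standard.

Two plates will do. Put 36 harvests on each, using 72 wells, with 16 for the duplicate curve and eight for blanks and routine controls. Read both variants against A.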